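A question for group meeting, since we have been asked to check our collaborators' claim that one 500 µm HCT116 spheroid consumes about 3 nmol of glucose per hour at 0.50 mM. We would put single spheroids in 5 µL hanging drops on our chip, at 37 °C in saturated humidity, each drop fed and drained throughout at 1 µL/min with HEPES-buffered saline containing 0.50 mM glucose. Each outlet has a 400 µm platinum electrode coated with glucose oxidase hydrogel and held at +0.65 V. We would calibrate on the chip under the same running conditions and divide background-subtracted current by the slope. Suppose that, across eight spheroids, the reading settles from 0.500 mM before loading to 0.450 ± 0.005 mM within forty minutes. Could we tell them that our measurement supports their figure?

A fall of 0.050 mM at 60 µL per hour is 3.0 nmol per hour, with a spread of about 0.3, so the arithmetic matches. But the electrode actually oxidises peroxide made by the enzyme, and I need to know whether a spheroid could lower that current by a tenth without removing the glucose.

Oxygen is my first thought, since the spheroid and the oxidase both use it. Air-saturated saline typically holds about 0.2 mM, which can limit these sensors at the glucose levels of ordinary medium. Here glucose is only 0.50 mM, oxygen diffuses faster than glucose, and the small drop is both open to air and continuously refreshed. The spheroid's core might be hypoxic, but I don't expect the outlet enzyme to be starved.

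Could acid slow the enzyme? Converting all the missing glucose to lactic acid would give 0.1 mM, which barely moves the pH with HEPES at a typical 10 mM. At +0.65 V platinum also oxidises compounds such as ascorbate and urate, but the feed contains none, and any released by cells would raise the current and so could not imitate uptake. Cells can destroy peroxide, but ours is generated inside the hydrogel, downstream of the spheroid.

Evaporation could mask consumption, but saturated humidity suppresses it, and calibration under running conditions covers temperature and flow sensitivity. Fouling or enzyme decay would lower the signal, yet there is no serum to foul the gel, and drift is a poor explanation for eight similar falls that follow loading and then level off. The drop's residence time is five minutes, so settling within forty fits a new steady state. Continuous feeding also keeps the drop near the concentration at which the claim was made, with the outlet just 10% below it.

None of these alternatives accounts for the signal, so I am confident in reading it as glucose uptake. I would tell our collaborators that our measurement, 3.0 ± 0.3 nmol per hour per spheroid with a 0.50 mM feed, supports their figure.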